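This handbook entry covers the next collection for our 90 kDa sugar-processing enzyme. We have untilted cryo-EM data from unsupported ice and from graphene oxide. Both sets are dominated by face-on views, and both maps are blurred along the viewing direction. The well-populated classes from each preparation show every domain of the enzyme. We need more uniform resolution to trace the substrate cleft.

Collect a trial set at 30–35° in unsupported ice.

1. Confirm that the main classes are whole. When unsupported ice gives truncated molecules, their classes can mask intact ones with useful views, and removing them before further 2D classification comes first. Ours show every domain, so there is no partial majority to remove.
2. Record the present angular coverage and directional resolution, because the trial needs a baseline.
3. Choose the thinnest ice that still holds particles. Tilting costs signal, which is already limited at 90 kDa, and open holes avoid background from a support.
4. Acquire a small tilted batch and fit defocus locally, because specimen height varies across each image.
5. Classify as usual and look for new views with clear secondary structure. Good defocus fits alone do not show that the particles are usable.
6. Refine and compare with the baseline, paying attention to the cleft. Extend the collection only if the map improves, since tilting helps some small proteins considerably and leaves others at modest resolution.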